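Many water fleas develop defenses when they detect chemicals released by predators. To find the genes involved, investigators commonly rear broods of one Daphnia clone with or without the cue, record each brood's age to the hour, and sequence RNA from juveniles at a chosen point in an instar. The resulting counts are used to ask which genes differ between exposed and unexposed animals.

Careful timing fixes age but leaves molt phase free to vary. Late in an instar, some broods may have entered premolt while others are still approaching it, and this division can dominate expression. When exposed broods are overrepresented among the laggards, a simple contrast calls rising genes repressed and falling genes induced. Extra replication does not cure that bias.

Phase must therefore be measured, with one library per brood and spares to cover exclusions. Plot the principal components of roughly 500 highly variable genes and superimpose kkv and nvd1, which are low in postmolt, intermediate in transition, and high in premolt. Label the sub-stages accordingly, and restrict comparisons to those with replicates of both treatments.

Finer variation is handled by a covariate, the first principal component of the two markers' variance-stabilized counts. Confirm that its values overlap between treatments, then compare `~ phase + treatment` with `~ phase` by likelihood ratio.

Because the split is known from a single clone, let your own markers decide. If they show no split, exclude nothing.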